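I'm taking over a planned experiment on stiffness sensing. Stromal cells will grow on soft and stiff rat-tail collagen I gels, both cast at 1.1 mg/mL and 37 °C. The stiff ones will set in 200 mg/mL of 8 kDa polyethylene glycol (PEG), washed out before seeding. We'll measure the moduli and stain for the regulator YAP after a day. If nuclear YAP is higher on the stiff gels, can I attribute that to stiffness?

We're changing a bulk property by intervening while the material builds itself. With the amount of material fixed, a change in mechanics suggests that it has been arranged differently, and a cell can sense arrangement as well. Equal concentration doesn't make this a one-variable experiment.

PEG should give me roughly fivefold stiffening, but it will also change the fibers that the cells grip. I'd be assigning the entire response to modulus when some or all might come from geometry.

This dose is about 100% fractional volume occupancy, where 8 kDa PEG produces long, thick, tissue-like bundles, larger than cold gelation at 4 °C achieves. Bigger PEGs at equal occupancy give shorter, thinner fibers, with viscosity a possible cause, and uncrowded collagen is finest. My two gels therefore sit at opposite ends of the architectural range.

I'll measure fiber width and length by confocal reflectance, and add 35 and 1000 kDa gels at full occupancy, measuring their stiffness too. Since size and stiffness may still move together, I'll also use identically collagen-coated polyacrylamide at about 0.3 and 1.6 kPa to test modulus separately. From the original pair alone, I'll report only a response to a more bundled, stiffer matrix.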